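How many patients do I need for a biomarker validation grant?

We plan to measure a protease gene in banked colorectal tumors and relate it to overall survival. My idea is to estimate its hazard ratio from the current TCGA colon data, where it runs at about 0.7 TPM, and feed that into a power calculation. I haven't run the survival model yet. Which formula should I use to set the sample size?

For 80% power at two-sided 5% significance, you need roughly 7.85/(ln HR)² deaths, with HR per standard deviation, and more if expression correlates with covariates. Divide by the expected fraction dying to get patients.

Your weak point is that HR. At 0.7 TPM, standard TCGA quantifications can correlate at merely 0.4 or thereabouts, and one may imply an affordable study while another implies almost no effect. This isn't well mapped across genes, so test yours before budgeting.

Choose your primary source now. Pull GDC STAR and legacy RSEM from Xena without logging them again, and intersect the primary tumors by patient. Compute Spearman, Pearson and median-split agreement. Standardize each within that set, (x − mean)/SD, then run Cox models that differ only in the expression column.

Put the agreement, both HRs and their intervals in the grant, and calculate the sample size under each. If they lead to different conclusions, retain the primary estimate, flag it as processing-sensitive, and consider powering for the smallest effect worth detecting. Picking whichever HR makes the study cheapest risks leaving it underpowered.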